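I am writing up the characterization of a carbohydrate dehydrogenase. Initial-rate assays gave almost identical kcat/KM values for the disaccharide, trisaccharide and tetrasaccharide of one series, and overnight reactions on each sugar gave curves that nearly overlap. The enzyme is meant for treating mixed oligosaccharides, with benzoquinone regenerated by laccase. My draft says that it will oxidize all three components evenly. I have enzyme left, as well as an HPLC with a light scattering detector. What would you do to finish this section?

Put the three sugars in one reaction and follow each of them before keeping that sentence. Your claim assumes that vA/vB = (kcat/KM)A[A]/((kcat/KM)B[B]) holds with your apparent constants throughout a long conversion. Yet a dehydrogenase can handle sugars alike separately and still take the longest first when offered them together. Even overlapping individual curves do not exclude this.

First, set up the equimolar mixture beside three single-sugar controls, all in triplicate, with your intended acceptor system. A reasonable start is 5 mM per sugar and 0.2 mM benzoquinone in 10 mM ammonium acetate. Supply roughly 1 mU of dehydrogenase per micromole of sugar and a threefold excess of laccase activity. Triple both enzymes in the mixture to keep the comparison fair.

Second, run a pilot to find the period of partial conversion. Try 1, 3 and 7 hours, plus 24 hours. The early samples matter most, because all substrates look equally good once they are used up.

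Third, separate the three sugars and three acids on a hydrophilic interaction column, and give each its own quadratic detector calibration. You can make acid standards by oxidizing each sugar completely with an oligosaccharide oxidase plus catalase.

Fourth, add up sugar and acid for every chain length. If the tetrasaccharide total falls while shorter totals rise, suspect hydrolase contamination before claiming a preference.

Fifth, turn the fractional conversions into pairwise selectivities with ln(1 − fA)/ln(1 − fB). Set these beside your efficiency ratios, with uncertainties on both. Simple competition gives a constant selectivity, so follow up any drift by adding the acid products at the start.

The evidence for this behavior is thin and its cause is unknown, so your enzyme may prove even-handed. Until you know, write: "The individual efficiencies were similar, although longer chains may be consumed first in mixtures."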